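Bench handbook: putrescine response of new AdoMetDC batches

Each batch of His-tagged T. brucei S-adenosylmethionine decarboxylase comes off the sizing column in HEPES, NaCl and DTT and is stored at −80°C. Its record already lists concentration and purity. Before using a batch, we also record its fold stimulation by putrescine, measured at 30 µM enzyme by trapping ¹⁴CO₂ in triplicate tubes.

1. Set up substrate-free enzyme with and without 4 mM putrescine, so that activation can precede turnover.
2. Cap both sets and leave them for two hours at 37°C. Activation appears sluggish even at this concentration, so assaying straight from ice risks a low answer. The warming reportedly spares basal activity.
3. Add prewarmed labelled substrate last, maintaining putrescine, and seal at once to retain CO₂.
4. Quench within the linear range and divide the blank-corrected rates, treated over untreated, to obtain stimulation.
5. Try shorter and longer waits once per batch, because the timing has limited support.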